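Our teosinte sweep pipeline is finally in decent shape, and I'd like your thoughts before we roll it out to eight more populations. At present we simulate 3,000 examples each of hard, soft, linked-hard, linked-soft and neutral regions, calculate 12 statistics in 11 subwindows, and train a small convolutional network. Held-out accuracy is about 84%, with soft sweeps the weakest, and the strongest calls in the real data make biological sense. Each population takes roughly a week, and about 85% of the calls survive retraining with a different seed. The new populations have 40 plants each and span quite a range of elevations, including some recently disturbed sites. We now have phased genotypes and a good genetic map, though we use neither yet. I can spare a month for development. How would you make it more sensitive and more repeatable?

I'd keep the small network and spend the month on the map, haplotype information, partial sweeps and an ensemble. Your results are respectable, and a larger architecture is unlikely to help as much.

Start by freezing a test set that includes partial sweeps and averaging five to ten networks trained with different seeds. Averaging is the cheapest gain in repeatability, since it needs no new simulations. Judge later changes by sensitivity at a fixed false positive rate, say 1%, and by agreement between independent ensembles. Sum hard and soft probabilities for detection, because confusing the two still finds the sweep.

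In week two, draw simulated recombination rates from your map and set thresholds within recombination bins. Add iHS and nSL, and use phased H12 and H2/H1, which should help most with soft and incomplete sweeps. Give the simulations realistic phasing errors and missingness so that the gain carries over to real plants.

In week three, include ongoing sweeps at frequencies of 0.20 to 0.99, particularly for the disturbed sites. A network trained only on completed sweeps can mistake these for sweep flanks and call them linked. This doesn't hold everywhere, so test yours first. If it misses them, add partial hard, partial soft and a linked class for each, count both partial classes towards detection, and check that the original classes hold up. Expect partial soft sweeps to stay difficult. Increase to about 10,000 examples per class if the learning curve is still rising. Since every population has 40 plants, try one shared training set spanning their fitted histories, which could save most of the eight weeks. Keep separate models for strongly bottlenecked or inbred populations.

Use the last week to pilot two contrasting populations, checking that their statistics fall within the simulated range and that simulations with background selection alone rarely trigger calls. Then freeze the settings. If the new features don't beat your baseline, roll out the ensemble with the map alone.

During rollout, flag introgression from maize or between parviglumis and mexicana, and analyse inversions such as Inv4m separately, since both produce long haplotypes. Very recent disturbance may have left no detectable sweep yet, and much elevational adaptation will be polygenic, so add an environmental association scan such as BayPass to catch shifts the classifier misses.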